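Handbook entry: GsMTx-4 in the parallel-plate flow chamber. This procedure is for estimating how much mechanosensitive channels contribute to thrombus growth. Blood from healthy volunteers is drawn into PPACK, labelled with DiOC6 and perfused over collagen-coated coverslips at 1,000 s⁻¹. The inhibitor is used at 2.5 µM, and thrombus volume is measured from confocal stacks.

1. Divide each donation into vehicle, 2.5 µM GsMTx-4, 1 µM NF449 (a P2X1 antagonist) and both drugs. GsMTx-4 cuts P2X1 calcium responses by about 40% in washed platelets, and P2X1 supports thrombus growth, so a vehicle comparison alone may overstate the mechanosensitive contribution.
2. Compare both drugs with NF449 alone. This tests for action beyond P2X1, because both samples contain its antagonist.
3. Compare GsMTx-4 with vehicle. This gives the total effect across all targets.
4. Record both percentage reductions and name each denominator, because the baselines differ.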